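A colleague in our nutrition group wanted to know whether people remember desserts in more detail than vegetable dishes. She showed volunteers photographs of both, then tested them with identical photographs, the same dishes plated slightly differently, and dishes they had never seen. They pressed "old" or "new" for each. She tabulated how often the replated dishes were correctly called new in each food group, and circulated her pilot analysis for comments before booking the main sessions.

Add a "similar" key for the main sessions, and base the detail score on it. At present, a volunteer who spots the rearranged broccoli earns the same credit as one who has no recollection of broccoli at all. If vegetables come to mind less readily, they could win through being forgotten. Rescoring the pilot cannot tell those volunteers apart.

Use a fixed script explaining that "old" means identical, "similar" means resembling an earlier photograph, and "new" means entirely new. Keep unseen dishes in both food groups so that each has its own baseline.

For each volunteer and food group, take the proportion of replated dishes called similar and subtract the proportion of unseen dishes called similar. Compare the groups with a paired test. Do not pool "new" with "similar," since scores built on the two answers can point in opposite directions. Report recognition separately, as the "old" rate for repeats minus that for unseen dishes.

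The support for this advice comes from emotional scenes, so check the full response table for food. If identical photographs often draw "similar," the key may be expressing uncertainty.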